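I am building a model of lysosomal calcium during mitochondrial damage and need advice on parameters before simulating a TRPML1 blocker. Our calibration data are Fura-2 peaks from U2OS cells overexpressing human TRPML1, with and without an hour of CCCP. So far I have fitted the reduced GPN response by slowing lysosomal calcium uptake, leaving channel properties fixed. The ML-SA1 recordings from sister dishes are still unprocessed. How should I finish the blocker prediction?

Process the ML-SA1 recordings first, dividing treated by vehicle peaks after baseline subtraction. A ratio above one, alongside reduced GPN, suggests that oxidants keep TRPML1 active, draining the store while strengthening evoked release despite overexpression. Slower uptake alone cannot explain that pairing.

Model release as proportional to channel number × open probability × driving force. Let CCCP raise basal and agonist-evoked opening, then fit both probes together, including clearance. Blocking the channel may then restore content, a rescue your current fit would underestimate. Check the inferred gating change by endolysosomal patch clamp.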